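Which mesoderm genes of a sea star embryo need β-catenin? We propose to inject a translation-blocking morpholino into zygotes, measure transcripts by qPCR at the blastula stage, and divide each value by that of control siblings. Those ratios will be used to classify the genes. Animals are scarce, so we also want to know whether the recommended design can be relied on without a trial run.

The usual approach reads a ratio near one as independence, which assumes that the gene never received enough β-catenin to respond. The ratio cannot verify that assumption.

Consider where the protein comes from:

Total supply = protein already present + protein made before the block takes hold + protein made through leakage afterward.

A normal ratio can therefore mean either no requirement or sufficient supply. Having morpholino active before fertilization shrinks the second term. In *Paracentrotus lividus*, doing so eliminates skeletogenic transcripts that stay near normal after photorelease at 20 minutes, despite animalization. Whether early synthesis or a slow or incomplete block preserves them is unresolved.

It follows that you should inject plain morpholino before fertilization, compare with zygote injection and controls, and assay skeletogenic or other early dependent markers as your species allows, alongside endoderm markers, by qPCR and in situ hybridization.

You can rely now on the logic that an unchanged ratio after a later block is inconclusive. Sparing in sea stars or after zygote injection is not established, and markers and sampling times need checking locally. Spend your first batch on that comparison, and assign independence only where level and pattern survive a verified early block.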